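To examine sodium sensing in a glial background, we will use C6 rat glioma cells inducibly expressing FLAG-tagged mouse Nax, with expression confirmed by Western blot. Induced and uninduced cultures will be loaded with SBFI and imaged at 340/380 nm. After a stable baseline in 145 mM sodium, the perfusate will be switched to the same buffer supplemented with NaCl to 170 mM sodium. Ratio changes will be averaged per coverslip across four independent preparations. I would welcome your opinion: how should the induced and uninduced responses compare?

Nax responds to extracellular sodium concentration, with a threshold near 150 mM, so a step from 145 to 170 mM should take it from largely closed to conducting. The inward gradient is steep, and the channel inactivates little, allowing sodium to accumulate enough for SBFI to detect.

The main competing effect is osmotic. Adding 25 mM NaCl raises osmolality by roughly 45–50 mOsm/kg, or about 15%. Even ideal shrinkage would concentrate an internal sodium of 10–15 mM by only around 2 mM, and the ratio largely cancels the accompanying concentration of dye. Volume regulation through sodium–proton exchange or NKCC, together with native cation channels, could add some uptake. However, uninduced cells experience the same step and have the same host machinery. To mimic Nax, induction would have to enhance those pathways substantially, and to conceal it, they would have to swamp a sustained channel influx. Neither is likely with this modest stimulus.

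Induced cultures should therefore show a clearly larger increase in the 340/380 ratio, developing over tens of seconds to minutes and remaining elevated in high sodium. Uninduced cultures should stay nearly flat or show a small rise. The difference between them is reasonably attributed to Nax, although its size will depend on surface expression and sodium pump activity. An equiosmolar mannitol step would support the further claim that the trigger is sodium itself, but the planned comparison is sound as it stands.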